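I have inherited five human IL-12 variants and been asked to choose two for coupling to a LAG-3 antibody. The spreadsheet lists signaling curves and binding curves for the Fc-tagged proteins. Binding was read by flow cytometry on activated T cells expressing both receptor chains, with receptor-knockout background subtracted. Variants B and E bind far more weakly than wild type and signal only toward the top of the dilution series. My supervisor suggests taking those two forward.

Is there any reason to distrust that choice? Weak variants can disappoint when their defect lies in recruiting the second receptor chain while the first still holds them on the cell. They are already tethered, so an antibody has little to contribute. I would worry about that if "weak binding" here meant weak binding to one purified chain.

But these curves came from whole T cells with the complete receptor, and the proteins had no targeting arm. Any attachment through either chain would have shown up. B and E have lost the function that the antibody can supply, and their activity at high doses tells me they can still trigger the receptor. I don't need another binding screen, and I agree with the suggestion.

I'll clone each as a LAG-3 fusion and a matched irrelevant-antibody fusion, then titrate them on reporters with and without LAG-3. Dividing the control EC50 by the targeted EC50 will give the size of the benefit, which the spreadsheet cannot predict. The constructs can be ordered today.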